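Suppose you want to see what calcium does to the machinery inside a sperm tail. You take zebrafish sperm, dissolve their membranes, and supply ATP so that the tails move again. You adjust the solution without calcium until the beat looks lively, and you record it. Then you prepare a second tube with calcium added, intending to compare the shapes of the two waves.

A specialist would notice that you tuned the solution without calcium and judged it by speed. Both choices push you toward too much ATP. As ATP rises, the tails that move go faster, but fewer move at all, and calcium makes that loss much worse. At pCa 4, something like 150 to 200 micromolar can give you a motionless slide beside a control that still works. We do not know the mechanism.

So let the calcium tube choose the recipe. Start at 50 micromolar ATP, with 50 micromolar ADP to make the frequencies more consistent. Leave ADP alone and try 100, 150 and 200 micromolar ATP, both in EGTA and in your highest calcium. Count moving cells as well as timing them. Whichever level keeps the most cells beating steadily in calcium goes into every tube. Now you can compare shapes, using the magnitude of the slope of tangent angle against arc length, pooled over a cycle.

Those concentrations have slender support, and other species often tolerate millimolar ATP. When you change the animal or the buffer, titrate again.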